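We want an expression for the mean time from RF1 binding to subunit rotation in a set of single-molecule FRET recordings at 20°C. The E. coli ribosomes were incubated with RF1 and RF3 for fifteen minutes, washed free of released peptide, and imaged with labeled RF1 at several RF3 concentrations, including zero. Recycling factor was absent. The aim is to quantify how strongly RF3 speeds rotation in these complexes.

A slow activation term, about 30 s at 20°C, is needed when ribosomes terminate for the first time. These finished terminating before imaging, so every event is a rebinding and the ordinary treatment applies.

With rapid RF3 exchange and dissociation constant K, the bound fraction is f = [RF3]/(K + [RF3]). If rotation occurs at rate k0 without RF3 and k3 with it, the overall rate is k0(1 − f) + k3·f. Inverting gives:

τ = (K + [RF3])/(k0·K + k3·[RF3])

Fit the mean dwells directly and report k3/k0 as the acceleration.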